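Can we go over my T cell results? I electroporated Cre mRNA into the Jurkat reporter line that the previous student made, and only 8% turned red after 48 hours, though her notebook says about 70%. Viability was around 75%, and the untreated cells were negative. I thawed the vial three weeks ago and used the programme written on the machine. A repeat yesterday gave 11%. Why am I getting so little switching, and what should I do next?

The likeliest problem is that too little intact Cre mRNA is getting in, followed by a reporter line that has partly silenced. Good viability doesn't tell you that delivery worked.

To separate these, electroporate fresh GFP mRNA alone and with Cre, using about 1 to 2 µg of each per million cells. Read GFP at 24 hours and red at 48 and 72. If your reporter starts green, use BFP instead.

- If few cells are green, fix delivery. The programme on the machine may not be hers, so check her settings, buffer and dose against the manufacturer's Jurkat protocol. Use cells in log phase, wash out the serum, and pulse immediately after adding RNA.
- If most are green but few are red, suspect the Cre mRNA first. Check its integrity and try a fresh, capped, polyadenylated batch at a few doses.
- If fresh Cre also plateaus near 10% despite good delivery, the reporter has probably been silenced or lost. Compare an early vial, reselect if it has a resistance marker, and test for mycoplasma.

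Check whether her 70% was measured later or gated on transfected cells, as that could explain much of the gap. If the early vial also fails, single-cell clone the line, test a portion of each clone with Cre, and bank the best unswitched stocks.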